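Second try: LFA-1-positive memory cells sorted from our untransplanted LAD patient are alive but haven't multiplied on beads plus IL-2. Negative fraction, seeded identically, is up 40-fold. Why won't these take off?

My best bet is that you have sorted revertant memory cells, which can fail to divide with CD3/CD28 or PHA despite restored LFA-1. Terminal differentiation is a plausible but unproven reason. Revertants in LAD-I tend to be oligoclonal CD8 effector memory cells, often CD57-positive, and such cells commonly lack CD28, while your negative fraction contains responsive naive and central memory cells.

Don't count on expanding them, even in bulk culture, where negative cells would overgrow them. Sort uncultured cells for DNA to confirm reversion by sequencing, and run short adhesion and degranulation assays directly on fresh cells. If you need a matched positive line, correct the mutation in your growing negative fraction.

Stain what remains, or an uncultured aliquot, for CD18, CD4, CD8, TCRγδ, CD28, CD27 and CD57. If they are CD28-negative, a small rescue attempt is reasonable, with a division dye and cell counts. Remove the beads and switch to soluble anti-CD3 at 30 ng/mL with a 100-fold excess of irradiated, pooled allogeneic PBMC, IL-2 at 300 IU/mL and IL-15 at 10 ng/mL. Irradiated EBV-transformed B cells or 4-1BB stimulation can add costimulation. Use round-bottom wells, feed twice weekly and allow three weeks. Feeders are LFA-1-positive, so confirm that any outgrowth is the patient's and still positive. If they still won't divide, sort any CD57-negative positives separately.

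If they retain CD28, also consider the sorting antibody, since only the positive fraction was coated. Simple blockade is less likely, given that the negative cells grow without LFA-1. Compare stained and unstained healthy memory cells, and change to a nonblocking clone if staining inhibits growth.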